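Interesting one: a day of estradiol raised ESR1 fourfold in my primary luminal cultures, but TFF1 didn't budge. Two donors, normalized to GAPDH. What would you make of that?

It could be a real estrogen response. In primary luminal cultures, ESR1 and H19 can rise at 24 hours while TFF1 and even PGR stay flat, so don't write off the cultures on those two alone. This pattern varies between labs, and estradiol often leaves ESR1 flat or lowers it, so confirm it in your cells. The alternative is weak ER signaling plus a noisy ratio from a scarce transcript. Primary luminal cells lose ER quickly in culture, especially on plastic.

Look at the raw Cts for each donor first. If ESR1 is beyond about 32, fourfold could be noise or genomic DNA, so check melt curves and no-RT controls, then rerun with more input. Add RPLP0 and TBP as references, although a GAPDH shift alone should have moved TFF1 too. If TFF1 is already abundant in vehicle, phenol red, serum or EGF may be masking induction.

The quickest test is to run H19, GREB1, PGR and AREG on the same cDNA. If some rise, ER probably works and TFF1 is simply a poor reporter here. If all stay flat, stain for ER.

Next time, give the cells 48 hours without phenol red, using stripped serum if needed and reduced EGF. Compare vehicle, 10 nM estradiol and estradiol plus 1 µM fulvestrant at 6 and 24 hours, with hormone-deprived MCF7 cells as a positive control. Consider a day seven sample too, since PGR and TFF1 may need longer. An ESR1 rise that repeats in a third donor and disappears with fulvestrant is worth pursuing. If ER has faded, switch to fresh tissue microstructures or try TGF-beta receptor inhibition to preserve it.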